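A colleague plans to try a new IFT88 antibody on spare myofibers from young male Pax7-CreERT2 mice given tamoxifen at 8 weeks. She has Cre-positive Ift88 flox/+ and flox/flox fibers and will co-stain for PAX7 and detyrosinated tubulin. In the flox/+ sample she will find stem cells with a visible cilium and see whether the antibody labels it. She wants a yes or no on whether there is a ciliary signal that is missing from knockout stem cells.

The flox/+ fibers are suitable for this job. They would be a poor reference for measuring how much ciliation or strength recovery a knockout loses. In young males of this line, heterozygotes fall between wild type and knockout on both, so those comparisons need tamoxifen-treated, Cre-positive +/+ littermates.

Here, however, she is picking cells that already have a cilium, identified with an independent marker. A ciliated heterozygous cell retains a working Ift88 copy and makes the protein, so it is a valid positive control. Having fewer ciliated cells only means that she may need to search more fibers. Their frequency does not enter her answer.

She should stain both samples together, include a sample without primary antibody, and keep the imaging settings identical. In flox/flox fibers she should judge PAX7-positive cells, since those are the cells that Cre targets, and allow for an occasional one that escaped deletion. She is looking for signal on flox/+ cilia with no counterpart in the deleted cells. She should go ahead with the fibers she has.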